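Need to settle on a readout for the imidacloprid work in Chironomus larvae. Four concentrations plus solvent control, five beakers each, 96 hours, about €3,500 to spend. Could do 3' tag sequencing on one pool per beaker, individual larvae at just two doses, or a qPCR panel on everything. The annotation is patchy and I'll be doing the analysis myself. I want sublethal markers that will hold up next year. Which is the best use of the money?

I'd do 3' tag sequencing on one pool per beaker and keep some money for qPCR on a fresh exposure. The beaker is your replicate, so individual larvae add cost without adding treatment replication, and a consistent dose response is your best guide to which markers will repeat.

1. Get quotes for 25 libraries at about 5 million reads each, aiming to spend no more than €2,500. If that's tight, sequence four beakers per group and keep every concentration.

2. Check the annotation first, because tag reads land in the 3' UTRs that patchy gene models often miss. You can extend the models using public RNA-seq, or by 500 to 1,000 bases without running into neighbouring genes.

3. Start with larvae of the same age from several egg ropes, randomise the beakers and keep the top concentration at or below roughly the LC10. Imidacloprid degrades in light, so renew it at 48 hours and freeze water samples to check exposure.

4. Pool about ten live larvae per beaker, recording instar, size and mobility. Exposed larvae may develop more slowly, which can pass for a specific response. Freeze a spare pool if numbers allow.

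5. Map with STAR, test for a concentration effect in DESeq2 and fit curves with DRomics. Choose six to eight well expressed genes that change steadily with dose, ideally at least twofold, and respond before growth suffers. Pick three stable reference genes from the same data.

6. Spend the remaining €1,000 on extractions and testing those genes in an independent exposure with new egg ropes. Those that repeat are your markers for next year.

If your species has no usable genome, switch to ordinary paired-end RNA-seq on fewer pools and assemble a transcriptome. Get a quote for that anyway, as it can cost little more and avoids the UTR problem. A qPCR panel alone only wins if you already have candidates you trust at these concentrations.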